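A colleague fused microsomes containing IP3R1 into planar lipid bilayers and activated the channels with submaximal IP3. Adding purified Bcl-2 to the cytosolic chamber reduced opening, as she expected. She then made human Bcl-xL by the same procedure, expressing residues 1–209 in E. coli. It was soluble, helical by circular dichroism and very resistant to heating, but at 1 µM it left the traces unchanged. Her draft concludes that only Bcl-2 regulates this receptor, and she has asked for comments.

The conclusion is premature, because her Bcl-xL lacks its C-terminal membrane anchor. Purified Bcl-2 can inhibit IP3R1 without an anchor, but the same deletion can silence Bcl-xL. Her quality checks would miss this, since the shortened protein folds well and can be more stable than the complete one.

I would ask her to make residues 1–233 with an N-terminal His6 tag and measure the intact mass. The tail can be clipped in bacteria without any obvious change on a gel.

She should next titrate about 8–500 nM protein against dye-loaded liposomes with 100 nM Bax and 20 nM cBid. A good batch should halve release at a few tens of nanomolar, relative to samples without Bcl-xL.

She can then repeat the bilayers with 0.1, 0.3 and 1 µM full-length protein, alongside vehicle, her original construct and anchorless Bcl-2. If the short Bcl-xL is the only protein that fails, her assay requires the anchor. Evidence for that requirement is limited and comes from nuclear patches, so she needs this direct comparison.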